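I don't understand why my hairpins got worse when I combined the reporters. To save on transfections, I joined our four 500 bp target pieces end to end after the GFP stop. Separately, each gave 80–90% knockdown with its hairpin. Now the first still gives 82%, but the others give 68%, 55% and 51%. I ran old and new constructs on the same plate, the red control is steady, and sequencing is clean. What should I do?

Your hairpins are probably fine, and I'd go back to the separate reporters for ranking them. Knockdown falling with distance from GFP points to the joined UTR, and there are three causes worth considering.

1. Most likely, the 2 kb insert is understating knockdown. Good hairpins can look mediocre on a long reporter, especially when their sites are far from the GFP stop. The reason is uncertain, but a message cut far downstream may keep making GFP for a while. A longer UTR can also destabilise the message, leaving less for a hairpin to add, in which case GFP with scrambled will be much lower than on the old reporters. Either way, shorter inserts are the fix, and your 500 bp pieces are a good size.

2. Some transcripts may lack the later pieces. Cryptic polyadenylation or splicing can produce mRNA that still makes GFP but has lost the target, and plasmid sequencing won't reveal this. Look for polyadenylation signals and predicted splice sites, including across the new junctions, and remove any you confirm.

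3. The new neighbouring sequence may fold over the sites. This fits the steady decline less well, but reordering or trimming the pieces should help.

If you need to tell them apart, run 3′ RACE on DNase-treated RNA from cells given the joined reporter and scrambled hairpin, using a forward primer in GFP, and sequence the bands. Early ends or missing internal segments support the second cause, although PCR exaggerates short products. If everything is full length, reverse the order of the pieces, keeping each in the sense orientation. If the fourth recovers and the first drops, position is responsible.

If you still want one reporter, order a synthetic fragment containing each target site with about 20 to 30 bases of native sequence on either side. Four sites then fit into roughly 300 bp, all close to GFP. Screen it for processing signals and check that it reproduces your 80 to 90% values.

Before rebuilding, count what you would save. Each hairpin still needs its own well, so joining mainly saves control wells. Whichever you use, confirm the winners against the endogenous gene by qPCR or western.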